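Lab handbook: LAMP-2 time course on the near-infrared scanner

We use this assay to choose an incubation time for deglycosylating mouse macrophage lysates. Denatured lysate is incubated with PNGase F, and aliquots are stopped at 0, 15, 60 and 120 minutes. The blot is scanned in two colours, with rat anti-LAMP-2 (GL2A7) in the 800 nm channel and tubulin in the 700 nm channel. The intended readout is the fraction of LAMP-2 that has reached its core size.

Fluorescence arises wherever antibody binds, so the scanner records only the LAMP-2 that is still recognised. Expect GL2A7 signal to vanish with digestion, leaving no core band to measure. Evidence is limited and labs differ, so check this on your first run.

1. Replace GL2A7 with an antibody validated on deglycosylated mouse LAMP-2, because the readout requires a visible product. Cytoplasmic tail antibodies are good candidates, since the tail lacks glycans. Check isoform specificity.
2. Include an enzyme-free mock, denatured identically and incubated for 120 minutes, because signal loss there exposes proteolysis or handling problems.
3. Scan the whole lane, because LAMP-2 should move from around 100-110 kDa to roughly 40-50 kDa.
4. Probe the same aliquots for LAMP-1 with C54H11, which tolerates digestion. Tubulin cannot show that the enzyme worked.
5. Run GL2A7 once on a duplicate blot. A blank digest with normal controls and a tail antibody band confirms lost recognition.
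6. Choose the time at which the visible product stops shifting and accumulating, because fading GL2A7 signal cannot establish complete digestion.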